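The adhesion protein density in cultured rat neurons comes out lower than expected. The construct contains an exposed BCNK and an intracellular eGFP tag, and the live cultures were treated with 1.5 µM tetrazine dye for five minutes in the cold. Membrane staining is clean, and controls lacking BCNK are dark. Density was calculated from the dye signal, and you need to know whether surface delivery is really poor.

**Likely cause:** Most surface molecules may be unlabeled. On live cells, the reaction slows sharply after its first 1-2 minutes and falls well short of solution predictions. Clean staining is compatible with only about 20% labeling.

**What to avoid:** Do not chase saturation. Prolonging or warming the incubation adds little, and raising the dose gives shrinking gains. Test neuronal tolerance, especially before exceeding 1.6 µM.

**Remedy:** Count the protein through its eGFP.

1. Unquench a dye sample for 30 minutes with 500-fold excess BCNK.
2. At your imaging settings, use fluorescence correlation spectroscopy on dye and eGFP solutions to find B = count rate / particle number.
3. Record 15-40 neurons within the photon counter's linear range, masking the membrane identically in both channels.
4. Convert each channel with N = mean counts / (pixel dwell time × B), then divide the eGFP value by 0.8.
5. Take dye number over corrected eGFP number as the efficiency, and divide your density by it.

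**Confirmation:** Reported yields are mixed, and neurons may differ. Check your own efficiency before blaming either labeling or trafficking.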